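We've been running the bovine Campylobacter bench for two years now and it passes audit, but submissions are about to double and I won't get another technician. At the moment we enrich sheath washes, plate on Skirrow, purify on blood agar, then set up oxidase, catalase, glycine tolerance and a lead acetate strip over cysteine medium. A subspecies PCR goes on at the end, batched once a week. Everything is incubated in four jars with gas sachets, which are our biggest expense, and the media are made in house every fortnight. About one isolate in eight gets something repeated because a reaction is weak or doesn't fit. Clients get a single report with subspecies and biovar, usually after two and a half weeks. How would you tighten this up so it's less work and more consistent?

I'd move the PCR to the front and let it decide which isolates get further work. Run it twice a week on boiled suspect colonies, requiring both nahE (species) and ISCfe1 for subspecies venerealis, and purify in parallel. Keep oxidase and catalase as quick bench checks, but set up H2S only on confirmed subspecies venerealis. Glycine can mislabel either subspecies, so keep it only as a supporting test where required. You could then issue a preliminary report in about seven to ten days, with the biovar following.

Next, tackle the repeats. Check which test caused the last 20 or so, and whether they cluster by medium age. I'd expect glycine and inoculum to account for most. Use 48-hour cultures at a fixed turbidity, about McFarland 1, with one suspension for the cysteine tube and any glycine test with its plain growth control. Set these up on one fixed day with fetus, venerealis, intermedius and uninoculated controls, and read at fixed times against photographs. Hold strips that are negative at 72 hours until day five, since slow intermedius strains can otherwise pass as biovar venerealis, and check remaining negatives by L-cysteine transporter PCR. That PCR can also replace the wait and save jar space. Allow one repeat, then favour the PCR, report both results and refer it if needed, since some strains never agree with their PCR.

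Jar space will probably be your limit when numbers double. Price an evacuation and replacement system with a cylinder of microaerobic mix containing a little hydrogen, which gives a more consistent atmosphere at a much lower cost per jar. A manual manifold will do if your jars are valved and vacuum rated. Otherwise, add jars and fill each by reading date so that it is opened as little as possible. Buying in Skirrow and blood plates will free up the most hands-on time, leaving only the glycine and cysteine media to make.

Run old and new workflows together on 20 to 30 isolates, including awkward stored ones, to document the change for audit. Also ask clients whether they use the biovar. It rarely alters herd management, so offering it on request could remove most H2S testing.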